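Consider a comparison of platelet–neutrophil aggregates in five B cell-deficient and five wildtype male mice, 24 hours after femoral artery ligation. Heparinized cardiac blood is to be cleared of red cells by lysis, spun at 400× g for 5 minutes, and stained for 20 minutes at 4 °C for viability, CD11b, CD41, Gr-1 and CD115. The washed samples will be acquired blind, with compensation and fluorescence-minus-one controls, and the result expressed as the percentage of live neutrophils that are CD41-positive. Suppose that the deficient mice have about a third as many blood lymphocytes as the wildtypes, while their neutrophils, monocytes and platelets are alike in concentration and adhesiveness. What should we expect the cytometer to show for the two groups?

A neutrophil in this sample stays alive and responsive throughout processing. It leaves the heart among platelets that heparin does not keep quiet, waits in calcium-containing plasma, undergoes lysis stress and is then pressed into a pellet with some of those platelets. Any platelet displaying P-selectin can bind its PSGL-1. Cold staining slows further signalling without undoing all those contacts, and washing removes the loosest partners. The neutrophil therefore reaches the laser with a platelet load reflecting both circulation and handling. This could substantially raise the percentage, but equally abundant, equally adhesive cells should be affected alike in both groups.

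The remaining question is whether a neutrophil meets more platelets when two thirds of the lymphocytes are missing. For that to matter, lymphocytes would have to consume a substantial share of the platelets or shield neutrophils in the pellet. Platelets outnumber leukocytes by roughly a hundredfold or more, and lymphocytes bind them poorly. Even though this spin sediments only some platelets, the neutrophil should have ample partners in either pellet, so any spacing effect is probably small. Lymphocyte loss also leaves the denominator untouched, because only neutrophils are counted.

The cytometer should show similar percentages of CD41-positive neutrophils in the two groups. The deficient mice will have a smaller lymphocyte cloud and a larger neutrophil share of leukocytes. The shared CD41-positive percentage may exceed the true circulating level, so bleeding quality and processing times should be kept alike.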